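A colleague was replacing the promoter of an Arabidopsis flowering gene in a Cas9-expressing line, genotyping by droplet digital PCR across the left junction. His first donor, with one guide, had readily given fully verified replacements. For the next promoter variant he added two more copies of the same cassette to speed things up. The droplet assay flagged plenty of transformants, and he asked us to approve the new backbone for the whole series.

The droplet counts cannot justify that change. However accurately the instrument counts left junctions, it scores a one-sided insertion just as it scores a complete replacement. That matters here because his original guide was already efficient. Additional copies may then bring no extra cutting and can make precise alleles several times rarer, with little change in junction signal.

We recommended keeping the one-cassette backbone. Multiple cassettes would be worth trying if single guides had targeted this promoter poorly.

Support for this advice is narrow and not every lab sees the penalty, so he should check it before settling the matter. He should transform both backbones with the same donor, measure indels, and amplify each candidate with primers beyond both homology arms. Since the old and new promoters may be similar in length, he should sequence the products. He can then apply Fisher's exact test to precise versus remaining transformants. Unless the larger backbone improves that outcome, he should use the original and raise about 3/p plants per variant, where p is its precise fraction.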